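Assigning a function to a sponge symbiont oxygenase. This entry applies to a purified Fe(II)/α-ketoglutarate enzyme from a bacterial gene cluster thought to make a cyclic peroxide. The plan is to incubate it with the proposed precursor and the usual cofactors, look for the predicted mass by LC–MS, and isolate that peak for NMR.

A peak of the predicted mass can be the wrong isomer. The related fungal enzyme NvfI gives one with 100 µM Fe(II), but mainly its natural endoperoxide without. A bacterial enzyme could behave similarly.

1. Purify without EDTA, to preserve bound metal.
2. Assay without added iron first, since the metal already present can suffice.
3. Run an otherwise identical reaction with 100 µM FeSO₄ and compare retention times, because mass cannot separate isomers.
4. Unless the products match, isolate the one made without added iron.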